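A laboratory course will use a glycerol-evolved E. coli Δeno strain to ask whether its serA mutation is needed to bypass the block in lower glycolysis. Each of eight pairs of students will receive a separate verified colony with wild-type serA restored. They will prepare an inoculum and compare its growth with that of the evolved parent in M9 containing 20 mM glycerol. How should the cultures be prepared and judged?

Leave glycerol out of the precultures, growing both strains in M9 with 40 mM succinate and xylose (5 to 10 mM is a first guess). After glycerol plus succinate, revertants can grow with new serA mutations, probably enriched before the assay, and washing alone will not stop them. Wash three times in carbon-free M9, inoculate at OD600 0.01, and include succinate-supplemented viability controls. Expect revertants to remain flat on glycerol for at least five days, and sequence all of serA from any that rise. When the parent grows and viable revertants do not, conclude that the evidence supports a requirement for the mutation.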